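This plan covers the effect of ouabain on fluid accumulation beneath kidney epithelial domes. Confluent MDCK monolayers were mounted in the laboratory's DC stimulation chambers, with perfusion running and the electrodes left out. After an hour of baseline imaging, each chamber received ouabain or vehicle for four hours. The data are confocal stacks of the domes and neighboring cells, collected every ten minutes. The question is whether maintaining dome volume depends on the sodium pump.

Each lumen will be segmented, and its volume will be expressed as a fraction of its pretreatment average. These fractions will be averaged within chambers and compared between ouabain and vehicle at four hours.

Dome volume can give the wrong sign for transport when a DC field drives collective migration of the surrounding cells, probably causing failure at the rim. In that situation, migration must be stalled by partial PI3K inhibition and the stall verified around each dome. These chambers had no electrodes, however, so there was no applied field to drive migration. The ordinary comparison is appropriate, and adding LY294002 would only introduce another drug that might affect transport.

A greater decline with ouabain than with vehicle will support the conclusion that sodium pumping maintains dome volume. Because volume reflects inflow minus outflow, the result will be reported as a change in net fluid accumulation. Images will receive the usual checks for torn walls and dying cells, and damaged domes will be counted separately in both groups.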